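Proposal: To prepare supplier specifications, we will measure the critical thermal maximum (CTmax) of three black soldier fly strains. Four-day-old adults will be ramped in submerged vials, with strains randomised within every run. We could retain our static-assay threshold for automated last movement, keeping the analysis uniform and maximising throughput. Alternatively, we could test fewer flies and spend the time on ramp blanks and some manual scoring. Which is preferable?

Review: Differences between runs would ordinarily concern me, but every run contains all three strains.

The first option assumes that identical settings give identical errors. Yet a detector's last response depends on both the real events it misses and the false ones it accepts, and their proportions change with the surroundings.

Here, a threshold that ends static assays prematurely can put CTmax too high, probably because bubbles, debris or flicker are recorded once the flies are comatose. Strain rankings might survive, but your specifications would promise tolerance that the flies lack. With evidence from a single rig, no published offset could be trusted to repair this.

Take the second option, since ramps need their own estimate of bias. Carry dead flies through the full heating programme to set the threshold. Hand-score a subset of every strain, subtract manual from automated values, and test for a method effect and a method-by-strain interaction. Quote absolute temperatures only after that check.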